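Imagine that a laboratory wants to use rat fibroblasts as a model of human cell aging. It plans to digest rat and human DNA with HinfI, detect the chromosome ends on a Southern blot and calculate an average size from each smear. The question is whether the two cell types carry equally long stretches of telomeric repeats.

HinfI cuts outside the repeats, so measured length F equals repeat length R plus an offset D, comprising flanking DNA and any measurement bias. Hence:

R(rat) − R(human) = [F(rat) − F(human)] − [D(rat) − D(human)].

Equal fragments imply equal repeats only when the offsets agree. In C57BL/6 mouse fibroblasts, D can be roughly 10 kb, taking the sequenced median as R. That value cannot be presumed for rats, leaving the second bracket unknown. Measure R directly in both cultures with long-read telomere sequencing, such as NanoTelSeq, and compare those medians.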